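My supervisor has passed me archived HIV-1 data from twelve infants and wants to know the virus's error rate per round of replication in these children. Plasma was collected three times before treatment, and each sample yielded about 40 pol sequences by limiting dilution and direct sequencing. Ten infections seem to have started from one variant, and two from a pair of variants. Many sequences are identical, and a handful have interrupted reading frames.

Premature stops give me a way in, because a lethal change must date from the latest round. But they aren't always lethal in vivo, probably because intact genomes in the same cell supply the missing protein. If I count descendants as fresh mutations, I'll inflate the rate. I need independent events.

First, I'll look for excess guanine-to-adenine changes at tryptophan codons in APOBEC3-preferred contexts. I expect few in plasma, but editing can create the same stop repeatedly. If it is present, its target sites leave both my main numerator and denominator and get their own rate. I'll collapse their repeats only with evidence of shared ancestry.

Second, I'll compare every sequence with its own founder's consensus, logging infant, lineage, date, position and substitution for each stop made by one base change.

Third comes the decision that matters most. I'll pool all three dates for each infant and group identical stops, since working sample by sample would hide persistence. Each group adds one to N. Matches in different infants, or clearly arising in different founder lineages, stay separate.

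Fourth, I'll sum the possible stop-creating substitutions over all scored genomes to get T. The identical sequences stay in, because each was a chance to see a mutation.

Fifth, I'll compute μ = 3N/T, assuming equally likely substitutions, and attach an exact Poisson interval. Even ten events would leave roughly twofold uncertainty.

Sixth, I'll check the expected chance matches per infant using R × n(n−1)/2 × (μ/3)². Provisionally taking R = 300 stop-creating substitutions per genome, n = 120 genomes and μ = 0.00003 gives about 0.0002. Collapsing should lose almost nothing outside hotspots.

Finally, I'll list the repeats, noting persistence and linked mutations, and show the uncollapsed rate too. A stop found in many infants would suggest a hotspot or artifact. Inherited singletons and errors from cDNA synthesis probably still push my answer upward, so I'll compare it with a model of early diversification.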